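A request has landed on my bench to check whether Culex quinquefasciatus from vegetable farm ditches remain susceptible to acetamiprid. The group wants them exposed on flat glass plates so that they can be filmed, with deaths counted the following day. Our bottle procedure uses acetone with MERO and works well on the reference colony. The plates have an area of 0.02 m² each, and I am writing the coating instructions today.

It is tempting to assume that glass plates will behave like glass bottles. However, this neonicotinoid recipe needs MERO, and such mixtures can be roughly 10 to 200 times less potent on tiles. Using glass does not remove that gap, whose cause is unknown. An area conversion, adequate for insecticides in plain acetone, could have me blaming the farms for a delivery failure.

I have no firm figures for acetamiprid in Culex, so the reference colony must supply them. First I will check tolerance to 2000 ppm MERO alone, reduce it if necessary, and lock that level in. One millilitre per plate gives a dose in mg/m² of 50 times the concentration in mg/ml. I will span 500 to about 0.006 mg/m² in fivefold steps, with one hour of drying and 30 minutes of contact.

Extra doses through the transition and independent coatings should establish whether mortality levels off near 100%. If so, twice the LC99.9 becomes my provisional dose. Ditch samples will run beside the colony and bottles, and any resistance report will rely on standard assays.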